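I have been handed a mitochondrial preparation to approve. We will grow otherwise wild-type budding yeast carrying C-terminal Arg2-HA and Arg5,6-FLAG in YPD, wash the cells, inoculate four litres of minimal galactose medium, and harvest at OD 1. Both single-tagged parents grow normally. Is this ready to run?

Two parts of one assembly are modified, and each was checked alone. Added bulk can use up spare capacity without any visible sign. Tagged spindle motors in fission yeast similarly support ordinary growth, yet falter in meiosis. Our YPD supplies arginine, so a healthy starter could precede four nearly empty litres.

It needs a pilot. These two tags can jointly cause arginine auxotrophy, probably by weakening the assembly, although cleavage should leave Arg2's kinase partner untagged. Tolerance varies with genotype, so I will spot our own untagged, single-tagged and double-tagged strains on minimal medium with and without 1 mM arginine. I will also redilute a small minimal culture, since reserves might support two doublings. If only the double stalls, I will prepare mitochondria from the singles.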